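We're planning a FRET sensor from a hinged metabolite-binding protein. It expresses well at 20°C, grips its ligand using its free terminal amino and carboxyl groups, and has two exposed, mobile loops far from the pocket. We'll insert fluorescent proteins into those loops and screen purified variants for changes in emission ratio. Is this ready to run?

Uneven expression often worries people, but a ratio from two fluorophores on one chain largely cancels it.

Your design does resemble a risky one, because bulky additions to moving regions can impede them. In the ADP-binding protein ParM, double insertion probably hampers folding or closure, and circular permutants on the adjacent termini give more hits, probably by rotating.

That advantage requires ends that can be occupied without harming function. Yours hold the ligand, and fusion would turn both free groups into peptide bonds. When termini are essential, exposed loops away from the pocket are the appropriate place to try, so go ahead without a terminal library. As with any screen, hits aren't guaranteed. Record full spectra at low and high ligand, keep variants whose donor and acceptor peaks shift reproducibly in opposite directions, and titrate the best.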